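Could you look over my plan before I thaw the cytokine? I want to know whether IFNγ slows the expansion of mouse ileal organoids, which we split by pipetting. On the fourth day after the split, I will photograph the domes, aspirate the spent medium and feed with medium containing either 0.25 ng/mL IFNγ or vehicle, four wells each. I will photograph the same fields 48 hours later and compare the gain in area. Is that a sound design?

Yes, it is. The design that causes trouble is one where IFNγ reaches intestinal fragments within minutes of mechanical passaging. A normally tolerated dose can then reduce how many become organoids, and the loss passes for slow growth. Yours will have been growing for four days and will get the cytokine through a simple feed, so they are already established and need no extra wait.

Make both media from one batch, warm them, and pipette down the wall of each well so that the domes stay intact. Match organoids between the two sets of photographs, and divide each one's final area by its starting area. Take the median of those ratios in each well, then compare IFNγ with vehicle. Record any organoids that die as a separate outcome, as you would for any treatment. Repeat the experiment on independent passages, since wells from one split are only technical replicates.

Go ahead as planned, and read a consistently smaller gain in area as an effect of IFNγ on the expansion of established organoids.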